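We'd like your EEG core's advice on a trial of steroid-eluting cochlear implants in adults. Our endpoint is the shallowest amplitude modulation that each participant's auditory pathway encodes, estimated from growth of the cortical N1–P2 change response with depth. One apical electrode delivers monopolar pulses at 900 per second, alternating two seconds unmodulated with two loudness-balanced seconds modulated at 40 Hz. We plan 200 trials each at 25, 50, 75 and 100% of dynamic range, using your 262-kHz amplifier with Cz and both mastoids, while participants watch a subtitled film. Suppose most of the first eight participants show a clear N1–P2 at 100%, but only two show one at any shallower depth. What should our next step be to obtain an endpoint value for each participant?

Most participants would have one detectable point on a four-point growth function, which cannot support a slope or an extrapolated threshold. Taken literally, their thresholds lie between 75 and 100% of dynamic range. That is surprisingly poor, since implant users can generally hear much shallower modulation at 40 Hz. The limitation probably lies in what the response measures.

Stimulation artefact could imitate a response at full depth, but a properly timed N1–P2 is slow and separable from the pulses. Drowsiness is limited by the film, and 200 trials evidently suffice for a strong change. More averaging gains little, since halving the noise takes four times as long. Adding depths between 75 and 100% would produce numbers, but they would probably describe where a weak transition response emerges. With loudness balanced, much of the cue driving N1–P2 has deliberately been removed.

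The stimulus offers another readout, however. Each modulated segment contains eighty cycles at 40 Hz, which should drive a steady-state response in awake adults. That gives 400 seconds of recording per depth, concentrated at one frequency, and phase locking directly addresses whether modulation is encoded.

The difficulty is that the implant artefact also contains 40 Hz. Here the pulses are about 1.1 milliseconds apart and the amplifier samples roughly 290 times per interval, so each pulse can be blanked and interpolated across. Monopolar artefact tails may outlast the blanking, making Cz against the contralateral mastoid the best derivation.

I would next reanalyse the existing raw recordings for the 40 Hz steady-state response, and estimate each participant's endpoint from its amplitude growth with depth, before changing acquisition. The one check is that the response is neural: as blanking lengthens, amplitude and phase should settle, with the phase distinct from that of the artefact. I am fairly confident that this will give usable growth functions in more participants than N1–P2 does, but less sure that all eight will yield a value.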